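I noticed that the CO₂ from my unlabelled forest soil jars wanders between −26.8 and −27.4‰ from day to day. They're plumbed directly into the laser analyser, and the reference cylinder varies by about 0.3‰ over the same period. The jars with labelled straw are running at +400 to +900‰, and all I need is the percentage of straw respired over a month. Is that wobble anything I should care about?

No, you can ignore it. A 0.6‰ spread against a signal at least 425‰ above background shifts your straw-derived CO₂ by under 0.15% of its value. Flux measurement and differences between jars will matter far more.

To get your percentage:

1. Convert the δ values to ¹³C atom fractions, since δ is slightly nonlinear at these enrichments.
2. Calculate the straw share of the CO₂ as (labelled jar minus control) divided by (straw minus control), using the control mean.
3. Multiply by the CO₂ carbon respired in each interval, sum over the month, and express that as a percentage of the straw carbon added.

Measure most often in the first week, when the flux changes fastest, and analyse several ground straw subsamples, because any error in their enrichment carries straight through.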